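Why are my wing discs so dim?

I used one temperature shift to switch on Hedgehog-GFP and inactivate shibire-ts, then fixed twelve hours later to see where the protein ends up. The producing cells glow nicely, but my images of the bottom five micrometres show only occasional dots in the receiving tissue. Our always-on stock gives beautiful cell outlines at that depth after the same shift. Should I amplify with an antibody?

Look higher first. Your always-on stock contained Hedgehog before the block, so its basal outlines may reflect old protein or a higher dose. They are a poor guide to new protein. Hedgehog induced as the block begins forms apically biased puncta without coating basal membranes, so you probably imaged beneath much of it. Take stacks through the whole epithelium and lumen at about 0.5 µm spacing, then pick planes from XZ views. The bias is only qualitatively established, so compare both stocks this way, alongside uninduced discs.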